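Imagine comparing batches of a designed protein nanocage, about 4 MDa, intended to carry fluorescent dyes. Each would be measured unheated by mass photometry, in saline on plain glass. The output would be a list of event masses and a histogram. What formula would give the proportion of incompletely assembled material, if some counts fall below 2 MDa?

Start from the signal. Landing adds mass to the glass and leaving removes it, so departures register as negative masses. Mirrored cage windows therefore give a departure fraction, negative/(positive + negative).

In unheated, full rAAV8 gene therapy vector on bare glass, broad counts below 2 MDa occur at both signs and track departures, even when ultracentrifugation detects no fragments. If your cage behaves likewise, dividing small counts by total counts exaggerates failed assembly.

Hence, plot both signs, compare the spread with each batch's departure fraction, and count partial cages only once ultracentrifugation confirms them.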